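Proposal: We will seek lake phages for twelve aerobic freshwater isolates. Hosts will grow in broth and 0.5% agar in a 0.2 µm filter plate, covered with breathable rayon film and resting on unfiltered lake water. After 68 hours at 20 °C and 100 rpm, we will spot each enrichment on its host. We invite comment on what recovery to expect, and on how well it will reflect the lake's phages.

Review: The design leaves small cultures permeable at both ends for nearly three days. A cover that admits air also releases vapour, and allows liquid to sink out through a porous base. A bath underneath does not necessarily restore either loss.

Loosely lidded filter wells do shrink, probably by these routes, with poorer coliphage titres in broth and no recovery from soft agar. Breathable film is untested, but it leaves both routes available. I therefore suspect that you would recover too little, and list some hosts as having no phages when the lake contains them.

Please specify adhesive PCR film, pressed onto every rim without vents, and a lidded tray wrapped with Parafilm. Sealed plates yield phages even for aerobes, and entry doesn't depend on wicking. If a particular host grows poorly, test it over a reservoir containing a known phage for it at 10^6 PFU/mL, where amplification should lift the well titre far above that level. Breathable film would need to pass the same test and maintain well volumes. Until it does, use PCR film throughout.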